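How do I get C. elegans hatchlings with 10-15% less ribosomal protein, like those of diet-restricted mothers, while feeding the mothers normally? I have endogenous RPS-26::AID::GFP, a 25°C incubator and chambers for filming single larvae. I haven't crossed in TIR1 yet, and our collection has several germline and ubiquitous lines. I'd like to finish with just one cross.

Best answer: You're about to choose among tools that share a catalogue description, for an outcome that the description doesn't cover. Tools assigned to the same tissue can differ in timing, strength and reach. It's tempting to take any of them and compensate with dose, but no titration helps if the one you took has no effect at your endpoint.

Here the tools are TIR1 promoters, and the endpoint is a newly hatched larva. Take *gld-1p* and your one cross is wasted, because hatchling RPS-26 stays unchanged even at 1 mM auxin. You couldn't deduce that from its label, and the cause is unresolved. The ubiquitous *eft-3p* does work, but also targets the mother's soma. This advice rests on RPS-26 alone, which happens to be your protein.

So commit to the driver first: cross in *sun-1p::TIR1*, which is active in the germline and early embryo, and make both loci homozygous. Raise mothers without auxin until L4, then give them 250 µM for 24 hours at 25°C. Pick 1.5- to 2-fold embryos into auxin-free chambers with food. Fluorescence per area at hatching should be about 12% below that of untreated controls; only then fine-tune the dose if needed. Look for slower growth at 2.5-6 hours, since protein and growth mostly catch up during L1.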